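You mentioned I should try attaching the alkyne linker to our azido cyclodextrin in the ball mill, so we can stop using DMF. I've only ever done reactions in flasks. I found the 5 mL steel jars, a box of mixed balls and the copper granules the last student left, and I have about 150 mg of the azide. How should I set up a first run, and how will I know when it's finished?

Start with 50 mg of the azide, leaving enough for two more attempts. I'm assuming it is the monoazide; otherwise, scale the linker per azide and check with me before milling.

- Choose two matching steel balls, 5 to 7 mm across. Rinse about 100 mg of copper granules with dilute acetic acid, water and ethanol, then dry them.
- Add the azide, 1.2 to 1.5 equivalents of linker, the copper and 10 to 15 microlitres of 1:1 ethanol and water. Aim for a barely damp powder.
- Check the seal, clamp the jar firmly and balance the mill with a similarly weighted jar.
- Mill at 25 Hz in 30 minute periods, allowing one to three hours initially. Between periods, let the jar cool, open it in the hood and scrape down any cake.

Follow a speck by IR. The reaction is finished when the azide band near 2100 cm⁻¹ disappears, but record the starting material first, because the band is weak. If little changes after two hours, add one equivalent of sodium ascorbate, which may help the granules supply active copper(I), and keep milling while the band shrinks, even for several more hours. If it still stalls, add 0.2 equivalents of copper sulfate and 0.4 of sodium ascorbate.

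Extract with a little water, filter, treat with a copper scavenging resin and precipitate into acetone. Keep all solids until you've located the product. Confirm it by mass spectrometry and the triazole proton near 8 ppm in DMSO-d6.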